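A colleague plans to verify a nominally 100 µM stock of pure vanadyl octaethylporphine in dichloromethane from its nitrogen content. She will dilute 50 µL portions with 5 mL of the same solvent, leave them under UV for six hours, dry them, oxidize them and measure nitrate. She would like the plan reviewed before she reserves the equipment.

The nitrogen assay is sensible, but the dilution and irradiation can go. Persulfate at 0.05 M in 0.5 M NaOH achieves near-total conversion of this particular pigment's nitrogen by itself. Her aliquot nominally holds 20 nmol N, and the extra solvent, at about 0.13 nmol per mL, would add roughly 3% that she must then measure and subtract.

She should dry the aliquots directly under high-purity N2, add a solution of 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL, and autoclave with matching solvent blanks. She can start from 55 min at 120°C, checking recovery with an independently weighed standard. With four nitrogen atoms per molecule, the calculation is:

Stock concentration = (moles of sample nitrate − moles of blank nitrate)/(4 × aliquot volume).

The shortcut does not automatically extend to her other pigment stocks or to extracts. Those retain the six-hour exposure until portions prepared both ways give matching blank-corrected yields and δ15N. For this stock, she should reserve the autoclave and leave the lamp free.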